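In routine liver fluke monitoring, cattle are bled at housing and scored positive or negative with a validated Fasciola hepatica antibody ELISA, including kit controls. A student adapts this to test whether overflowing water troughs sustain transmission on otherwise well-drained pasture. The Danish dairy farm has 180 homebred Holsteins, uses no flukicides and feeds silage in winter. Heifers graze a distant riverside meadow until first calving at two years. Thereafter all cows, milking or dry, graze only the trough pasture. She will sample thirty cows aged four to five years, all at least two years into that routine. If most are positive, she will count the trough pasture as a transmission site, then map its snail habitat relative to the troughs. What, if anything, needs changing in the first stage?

The validated ELISA and kit controls should give you a reliable reading of exposure, and housing is a sensible time to bleed, since antibodies appear within weeks of infection. Routine monitoring, however, only needs to know whether cattle have met fluke. You need to know where they met it.

Homebred animals rule out infection bought in, and properly fermented silage is an unlikely source because the cysts survive ensiling poorly. Dry cows stay on the trough pasture, so there is no other adult grazing to explain a positive. That leaves the riverside meadow, which is plausible snail habitat and which every cow grazed as a heifer.

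Would two years erase that exposure? Antibodies generally fade over months once the flukes are gone, but nothing on this farm removes the flukes at calving. Cattle clear many naturally, yet some can survive for two years or longer, continuing to stimulate antibodies, and the decline only follows their death. Your cows left the meadow just two to three years ago. Many may have turned negative, but you cannot assume enough have, so a positive majority could arise without transmission on the trough pasture. Egg counts or coproantigen would not resolve this, because old flukes produce both.

The first stage therefore needs different animals. Replace the thirty older cows with homebred youngsters that have never grazed, and confirm that they are seronegative before turnout, once they are old enough to have lost maternal antibodies. Graze them only on the trough pasture for a full season, through autumn, and repeat the same ELISA about a month after housing to catch late infections. If they seroconvert, count the pasture as a transmission site and go on to map its snail habitat around the troughs.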